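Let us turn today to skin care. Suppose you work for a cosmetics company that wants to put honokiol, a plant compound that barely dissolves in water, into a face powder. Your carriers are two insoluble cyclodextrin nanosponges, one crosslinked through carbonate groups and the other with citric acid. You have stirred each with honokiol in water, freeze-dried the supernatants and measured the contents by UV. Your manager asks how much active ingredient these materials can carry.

Get the honokiol completely into solution before you answer. You want a volatile solvent that leaves the carrier undissolved, and absolute ethanol is the one to try first.

Some of you will object that water drives greasy molecules into cyclodextrin cavities. It does, but a molecule locked in a crystal cannot travel anywhere. Ethanol can offer the network vastly more dissolved material, and there is room between the crosslinks as well as in the cavities. Notice, too, that saving only the supernatant loses whatever loaded polymer sank. Change both solvent and recovery, and you may load something like ten times as much.

At the bench, begin by wetting a little of each polymer with ethanol, since some networks become unusably sticky. For those that pass, use 10 milligrams of honokiol and 5 milligrams of carrier per millilitre. Stir for 48 hours at room temperature, away from light. Now filter, keep the solid, and give it about three days at 25 °C to dry. Expect around ninety percent of your compound to run through the filter.

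Give each polymer the same treatment in water and in 50% ethanol, always saving the same fraction. Then put 20 milligrams of each product in 10 millilitres of ethyl acetate, sonicate for an hour, stir overnight and measure by UV. Divide honokiol mass by carrier mass and multiply by a hundred. Say what you divided by, because total powder mass gives a smaller figure.

Could the compound simply have dried on the outside? Yes, so compare your product with a dry blend of identical composition. You hope to see crystals absent under the electron microscope, infrared bands shifted or hidden, solid-state NMR signals broadened and no early burst of release.

This explanation is plausible but unproven, and experience is limited, so repeat the screen for every ingredient. Do not carry it over to water-soluble compounds or ordinary soluble cyclodextrins.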